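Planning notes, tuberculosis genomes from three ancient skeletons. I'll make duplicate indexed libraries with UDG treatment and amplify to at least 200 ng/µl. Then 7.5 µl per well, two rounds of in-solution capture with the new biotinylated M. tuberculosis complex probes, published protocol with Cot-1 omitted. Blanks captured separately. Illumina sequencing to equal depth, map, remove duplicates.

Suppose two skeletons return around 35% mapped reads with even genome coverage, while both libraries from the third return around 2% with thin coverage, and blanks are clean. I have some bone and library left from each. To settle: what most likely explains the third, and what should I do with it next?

Clean blanks cannot show whether capture worked, so new probes or the omission of Cot-1 could in principle produce a misleadingly poor result. However, the same conditions gave about 35% mapped reads and even coverage for two skeletons, which rules out a general failure. An isolated bad well is unlikely to affect both libraries from the third. Extra human repeats could make Cot-1 matter more there, but this is unlikely to explain a roughly seventeenfold gap, and the off-target reads would reveal it.

Equal library concentration also hides differences in starting material. Amplification can reach 200 ng/µl with almost entirely environmental DNA and very few tuberculosis molecules, and capture cannot recover molecules that were never present.

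The third skeleton most likely yielded much less tuberculosis DNA relative to background, through lower bacterial load or poorer preservation. Its reads should first be checked for MTBC specificity and dispersal across the genome, since pileups in conserved genes would suggest environmental mycobacteria. Duplication then decides the next step. If authentic unique reads are still accumulating, deeper sequencing is worthwhile. If duplication is high, as is likely after two captures, fresh extracts and several new libraries are needed, preferably from lesion-associated bone, using the same capture protocol.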